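A bacterial geneticist naturally assumes that a gene which can be read from end to end makes a working enzyme. But a repeat within it can lengthen, adding a single amino acid and wiping out detectable activity. Nobody knows why, and only testing the enzyme's product reveals it.

Stem-cell laboratories have their own version. Cultures can display both badges of a pancreatic precursor and then produce almost no insulin-making cells, possibly because their developmental patterning has shifted. In each field, having the right credentials is confused with doing the work.

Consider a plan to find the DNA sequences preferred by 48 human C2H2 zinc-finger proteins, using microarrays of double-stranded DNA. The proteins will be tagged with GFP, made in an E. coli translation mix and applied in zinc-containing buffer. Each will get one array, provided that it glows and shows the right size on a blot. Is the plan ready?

Its quality control examines what the material is, while the experiment depends on what it does. Wherever those can come apart, too much material gets approved. The band resembles the readable gene and the glow resembles the precursor's badges, so blank arrays could be misread as proteins with no sequence preference.

In SELEX, a related method that fishes preferred sequences from a DNA pool, good-looking preparations often fail. Bacterial translation works for about a tenth of these proteins, human cell lysate for a sixth, and wheat germ extract for over half. The difference is unexplained, and on microarrays it remains a suspicion. So first test several matched proteins, including known binders, from wheat germ and the bacterial mix, and pick the source that gives more reproducible binding patterns.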